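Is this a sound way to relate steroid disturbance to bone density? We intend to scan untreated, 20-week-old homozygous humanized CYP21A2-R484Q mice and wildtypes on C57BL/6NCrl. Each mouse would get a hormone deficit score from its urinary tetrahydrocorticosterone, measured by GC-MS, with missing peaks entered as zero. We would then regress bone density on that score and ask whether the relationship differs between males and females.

Change the score before you fit anything. In these mice, urinary tetrahydrocorticosterone can be undetectable in males, wildtypes included. Entering zeros would then give healthy and mutant males the same maximal deficit. You could not estimate a male slope, and a pooled regression would confuse sex with hormone status. Whether the missing peak reflects low excretion or an analytical limitation is unknown.

The better urinary marker comes from progesterone, which builds up behind the block. It is a tetrahydroprogesterone with three further hydroxyl groups, and it rises in mutants of both sexes.

1. Collect urine over 24 hours in metabolic cages, record the volumes and freeze it at −80 °C.
2. Before the main run, obtain full-scan GC-MS data from three or four mutants and as many wildtypes of each sex at 20 weeks. Normalize to creatinine or daily output.
3. Compare the hydroxylated metabolite, pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone within each sex. Remove tetrahydrocorticosterone for any sex whose wildtypes have no detectable peak.
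4. Prefer a conventional compound if it has an authentic standard and separates genotypes equally well. If only the hydroxylated metabolite works, validate it in new mice and report its structure as tentative. If nothing works, inspect other mutant-enriched peaks or use plasma progesterone.
5. Fit the bone regressions by sex, accounting for genotype, and use tetrahydrocorticosterone as supporting evidence in females.

Be careful about what the new score means. It reflects precursor accumulation and gives no measure of glucocorticoid output in males. It separates genotype groups, but it has no established diagnostic cutoffs, so treat its use for grading individual animals as exploratory.

If your real question is whether low glucocorticoid levels go with altered bone density, take blood at 20 weeks and use plasma corticosterone for that analysis in both sexes.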